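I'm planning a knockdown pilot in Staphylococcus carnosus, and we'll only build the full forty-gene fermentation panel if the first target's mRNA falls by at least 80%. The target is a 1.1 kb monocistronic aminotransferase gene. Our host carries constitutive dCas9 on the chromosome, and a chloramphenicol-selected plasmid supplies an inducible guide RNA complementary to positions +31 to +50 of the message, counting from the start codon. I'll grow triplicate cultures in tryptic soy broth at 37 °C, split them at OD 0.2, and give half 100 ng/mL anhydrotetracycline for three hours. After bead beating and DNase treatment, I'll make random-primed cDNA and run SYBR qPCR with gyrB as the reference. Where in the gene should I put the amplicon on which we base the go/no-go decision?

A guide complementary to the message pairs with the nontemplate strand, which is the effective orientation for blocking elongation. Assuming a suitable PAM, RNA polymerase will start normally, transcribe the leader and stall just before the bound dCas9. Short 5′ fragments may persist, so an amplicon upstream of the block could understate repression. The amplicon belongs wholly downstream of +50.

Going to the far 3′ end offers no advantage. Random priming copies RNA from either strand, so any internal initiation or antisense readthrough from a neighboring gene could add signal that dCas9 does not control. Neither is known to occur here, but staying near the block costs nothing. Three hours is ample for a typical bacterial message to decay, and DNase treatment addresses genomic DNA. The reference, gyrB, is reasonable for cultures harvested at similar densities.

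The remaining issue is what the uninduced cells experience. They contain dCas9 throughout growth, along with a plasmid whose guide promoter may leak, as tetracycline-regulated promoters often do in staphylococci. Any guide produced can load into waiting dCas9, which has only a few chromosomal target copies to occupy and dissociates slowly. The gene could therefore be substantially repressed before the culture is split. For illustration, if leakage left 20% of normal expression and induction left 8%, the split cultures would show a 60% fall despite a true knockdown of 92%. Leakage in this construct is only a risk, but no amplicon position would expose it, and it could wrongly cancel the panel.

Place an amplicon of about 100 bp at roughly +120 to +220 from the start codon. Add triplicate cultures of the same host carrying a nontargeting guide plasmid, treated identically with anhydrotetracycline, and proceed if the induced targeting strain is at least 80% below that control. Confidence is high that this placement and comparison will give a fair decision.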